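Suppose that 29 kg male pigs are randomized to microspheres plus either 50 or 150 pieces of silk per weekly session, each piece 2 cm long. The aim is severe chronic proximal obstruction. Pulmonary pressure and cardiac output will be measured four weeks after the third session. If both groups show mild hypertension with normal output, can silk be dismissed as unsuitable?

A failing ventricle can mask obstruction by generating little pressure, but normal output excludes that explanation. Notice instead that the comparison varies the number of objects while fixing their shape. Where flow distributes solids among narrowing branches, shape helps determine which branches close, and extra copies tend to follow the first downstream.

Both groups here test only short fragments. Rejecting silk would discard a useful material because of how it was cut.

Totals of one meter or three meters say little unless strand length is specified. Cut to 15 cm, size 0 silk alone makes enduring plugs in the large arteries, probably because the strands snarl together. Omit the spheres and flush 15–30 strands singly with saline at each session, stopping according to pressure, output and angiography. Work left, right, then left over three weekly sessions, leaving the right cranial lobe perfused. On the limited evidence available, expect a mean pressure around 50 mmHg four weeks later.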